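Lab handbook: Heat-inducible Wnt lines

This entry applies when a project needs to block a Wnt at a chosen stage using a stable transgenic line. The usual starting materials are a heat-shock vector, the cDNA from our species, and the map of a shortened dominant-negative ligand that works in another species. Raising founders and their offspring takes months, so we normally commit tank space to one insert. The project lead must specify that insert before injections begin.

1. **Clone several endpoints before raising founders.** Include the aligned stop, one about 12 residues earlier, and affordable neighbors. Copying the map can give a weak inhibitor even with the conserved cysteine intact. The same 12-residue shortening improves the human WNT11 inhibitor and impairs its frog counterpart.

2. **Add nothing at the C terminus.** A foreign tail can destroy most activity.

3. **Compare equal mRNA doses in siblings.** Include full-length ligand and the established inhibitor to show what excess and blocked signaling look like.

4. **Blot a shared epitope.** Normalize to loading controls and then to full length, because weak activity can accompany poor accumulation.

5. **Choose an abundant construct with an inhibitory phenotype.** For dorsally injected Wnt11 in frogs, absent pitx2c indicates inhibition and bilateral pitx2c indicates excess. Gastrulation defects occur either way.

6. **Pilot the winner under heat shock.** Timing and dose will differ, and the endpoint evidence comes from just one ortholog pair overexpressed in frog embryos.

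Skip the screen for an insert already validated in our system.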